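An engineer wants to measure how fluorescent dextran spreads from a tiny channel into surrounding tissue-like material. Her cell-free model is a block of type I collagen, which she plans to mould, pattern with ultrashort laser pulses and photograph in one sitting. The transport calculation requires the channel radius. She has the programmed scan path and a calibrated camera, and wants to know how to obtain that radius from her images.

Give the set block about 24 hours in buffer before patterning it. The reason follows from what the camera records.

The pulses generate a bubble that displaces collagen. Write the visible radius as r(t) = R + b(t), where R is the opening the network can sustain alone and b(t) is the extra opening maintained by gas. Transport depends on R, but an immediate photograph gives only the sum.

Over tens of seconds to two hours, b falls to zero. In newly gelled collagen, R is also approximately zero, however wide the bubble looked. Thus, delaying the photograph merely reveals the loss. Obtaining a useful R requires a delay before writing, presumably so that the network strengthens.

She should therefore calibrate and write in day-old gel, await bubble clearance, measure R by confocal reflectance, and verify continuity with 0.5 µm fluorescent beads. For 4 mg/ml rat-tail collagen, R should be around 4 µm.

This argument predicts no minimum age, and its experimental basis is qualitative. She can check her own preparation by applying one scan to blocks of increasing age.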